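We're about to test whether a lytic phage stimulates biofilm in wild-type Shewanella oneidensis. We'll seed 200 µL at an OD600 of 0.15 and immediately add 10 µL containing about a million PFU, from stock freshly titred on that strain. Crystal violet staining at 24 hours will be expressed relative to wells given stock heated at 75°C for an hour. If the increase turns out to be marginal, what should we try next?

Most people would suspect a stock that had lost its potency, but a fresh titre on the same host answers that.

I'd look first at what you're counting as normal, since both arms of your experiment receive something substantial. When the comparison group has already travelled part of the way towards the outcome, only the remaining distance gets measured. A fungus engineered so that one gene can be shut down offers an example. It may be partly defective before shutdown, and you learn the full size of the defect only by bringing in the unmodified parent.

Your heated-stock wells resemble that engineered strain, and you have no equivalent of the parent. If they gain biofilm, a strong response to live phage will look marginal, and you could spend weeks adjusting doses needlessly.

Stock heated in just this way can increase S. oneidensis biofilm, which hides stimulation and makes removal look greater. The cause hasn't been identified, and other labs get mixed results, so see whether it happens in your hands.

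Before changing anything else, and preferably in the first run, add wells given 10 µL of plain medium. Make their blank-corrected mean the denominator within each experiment, and report live and heated stocks as two treatments. If both exceed medium, your original comparison understates the stimulation. If heated stock matches medium, the baseline isn't to blame.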